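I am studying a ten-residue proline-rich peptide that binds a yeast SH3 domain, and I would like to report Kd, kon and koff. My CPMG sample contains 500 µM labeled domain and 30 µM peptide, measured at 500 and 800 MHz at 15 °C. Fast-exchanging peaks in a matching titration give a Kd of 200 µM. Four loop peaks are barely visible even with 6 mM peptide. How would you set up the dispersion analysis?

Fix the bound population from your titration, and let the bound state have its own R2. With S = P + L + Kd = 730 µM, the population is pB = [S − √(S² − 4PL)]/(2P), or about 0.042.

Your four faint peaks suggest that the complex moves between conformations, raising its R2. The standard equal-R2 fit would compensate with a smaller population and could overstate Kd by around tenfold while reproducing your shifts. That magnitude rests on sparse evidence, so run the standard fit too and compare its Kd, (1 − pB)(L/pB − P), with 200 µM. Allow for some remaining free-bound broadening at 6 mM, and see whether warming restores the peaks, which would support exchange.

Use the Bloch-McConnell equations on both fields, with one kex, one |Δω| in ppm per residue, and both R2 values floating per residue and field. Then koff = 0.958 × kex and kon = koff/(200 µM). Repeat across your Kd and concentration errors, and report koff from both models. The loop residues should have large bound R2 values, but treat these as effective rates that cannot define the extra conformations.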